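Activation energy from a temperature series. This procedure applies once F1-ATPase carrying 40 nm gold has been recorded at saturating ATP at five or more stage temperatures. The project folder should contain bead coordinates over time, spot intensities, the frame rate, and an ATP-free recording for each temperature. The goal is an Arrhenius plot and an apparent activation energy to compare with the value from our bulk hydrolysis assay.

The slope depends on getting representative speeds, so identify and time the rotors in the frequency domain. Tidy rings may be a small, slow fraction of the active molecules. Following the angle of fuzzier tracks misses revolutions through spurious center crossings. If either error changes with temperature, it tilts the plot.

1. **Load every bead, including blanks.** Reject only pairs, recognized by intensity or orbit size, and tracks that switch beads. Shapeless tracks often contain rotation.
2. **Take the two-sided power spectrum of x + iy.** Rotation raises the motor-direction side, F, above the opposite side, R, whereas noise favors neither.
3. **Evaluate sum(F − R)/sum(F + R).** Stop at half the frame rate. To exclude drift, begin at 5% of the usual rotation rate, capped at 10 Hz.
4. **Trim pauses.** From a robust piecewise angle fit, retain the longest segment faster than one-third of that bead's maximum, so idle time does not dilute the signal.
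5. **Fit that segment's F − R with a Gaussian.** The peak position gives turns per second without counting them.
6. **Apply initial limits.** The score must reach 0.15 for the whole record and 0.2 for the segment, and the Gaussian must contain at least 80% of the difference area. These replace judgment by eye.
7. **Graph score against apparent angular speed.** Expect symmetric blanks and a single tail with ATP. Make the limits stricter until blanks almost all fail, and estimate chance passes with mirrored limits.
8. **Audit the coldest and warmest samples.** The bias is not well characterized, especially across temperatures. Check the estimator by comparing angle and spectral speeds on beads with at most 2% of points inside one-third of the fitted radius. Check selection by comparing their spectral speeds with those of the other rotors.
9. **Regress ln(mean speed) on 1/T in kelvin.** Multiply the slope by −8.314 J/(mol·K) for the activation energy.

Even the warmest motors must turn steadily, mainly one way, and far below half the frame rate. Dwell-specific activation energies still require clean angle traces.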